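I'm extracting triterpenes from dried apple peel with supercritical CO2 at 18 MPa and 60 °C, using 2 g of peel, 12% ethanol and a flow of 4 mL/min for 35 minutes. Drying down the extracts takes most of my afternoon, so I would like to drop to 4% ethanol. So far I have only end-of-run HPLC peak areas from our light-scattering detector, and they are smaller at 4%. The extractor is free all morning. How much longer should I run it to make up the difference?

You need the shape of the 4% curve before choosing a time. Scaling up the duration assumes that both fluids eventually remove the same amount, yet less ethanol can mean a lower ceiling. It can also mean a slow climb to almost the same yield. Labs have reported both, so test your peel.

Calibrate the detector first, because its nonlinear response can understate dilute fractions. At each ethanol level, change collection vials at 10, 20, 35, 50 and 70 minutes. Plot cumulative mg/g against F = flow × time / peel mass, and fit Y = A × (1 − exp(−kF)) with separate values of the plateau A and rate constant k.

Now divide the 4% yield at 70 minutes by its yield at 35. Multiply this gain by the 35-minute ratio of 4% to 12% yields to get your relative recovery. A gain near 1.1 means that waiting will repair little, so try intermediate ethanol levels. If the last vials remain rich, keep collecting. Check any low plateau by re-extracting the residue at 12% and looking for fresh product.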